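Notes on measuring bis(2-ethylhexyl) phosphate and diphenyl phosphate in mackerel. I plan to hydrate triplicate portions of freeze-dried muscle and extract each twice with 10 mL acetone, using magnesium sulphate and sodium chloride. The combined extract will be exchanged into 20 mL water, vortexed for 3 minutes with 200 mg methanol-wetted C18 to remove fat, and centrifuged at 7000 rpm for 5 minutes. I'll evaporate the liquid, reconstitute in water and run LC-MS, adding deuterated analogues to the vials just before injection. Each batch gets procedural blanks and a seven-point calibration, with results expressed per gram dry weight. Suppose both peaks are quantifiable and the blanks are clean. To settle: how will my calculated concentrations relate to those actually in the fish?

I'll follow the two diesters out of the muscle. Both are strong enough acids to travel mainly as anions. Two salted-out acetone extractions should recover much of each, although some may stay in the tissue or brine. That loss is probably moderate, but nothing yet records it.

Next I replace the acetone with water, which changes where they prefer to be. Bis(2-ethylhexyl) phosphate has two eight-carbon chains and remains hydrophobic despite its charge, so it can follow the separating fat onto the vessel walls. Then I add 200 mg of wetted C18. In an organic solvent, this could remove fat while leaving the diesters largely dissolved. In water, I have essentially set up the loading step of a solid-phase extraction, after which I discard the sorbent.

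How strong would binding have to be? With 0.2 g in 20 mL, a distribution coefficient of just 100 mL/g removes half, and 1,000 mL/g removes about 90%. As a rough expectation, bis(2-ethylhexyl) phosphate could readily reach or exceed the latter. Diphenyl phosphate is more water-compatible and should fare better, though it could also lose a substantial share. Reconstituting in pure water offers another chance to leave material on the glass.

My deuterated analogues arrive after all this. They correct for injection variation and ion suppression, but cannot see any preparation loss. Clean blanks, a good calibration and quantifiable peaks are all compatible with accurately measuring a small surviving fraction.

My calculated concentrations will therefore be too low, probably severely for bis(2-ethylhexyl) phosphate and less so for diphenyl phosphate, which also distorts their ratio. I should add the analogues to the muscle before extraction, do the C18 cleanup in acetonitrile or another organic-rich solvent, and reconstitute in aqueous methanol. Comparing mackerel spiked before and after preparation will then give the actual recoveries.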